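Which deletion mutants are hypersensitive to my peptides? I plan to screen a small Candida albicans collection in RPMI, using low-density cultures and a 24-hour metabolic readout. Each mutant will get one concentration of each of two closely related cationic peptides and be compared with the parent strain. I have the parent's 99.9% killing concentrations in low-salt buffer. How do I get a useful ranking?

Best answer: Titrate both peptides separately on the parent under screening conditions before ranking anything. Use twofold dilutions below and above each buffer value, with untreated controls, reading XTT and Sytox Orange. Scaling both doses up equally could flatten every strain with one peptide, hiding hypersensitivity. In dilute RPMI cultures, one cecropin D derivative inhibits growth at its buffer killing concentration, while its analogue needs around 30 times its own. That is established for just one pair and strain, so let your curves decide. Screen at doses that partly inhibit the parent and leave its membranes mostly intact.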